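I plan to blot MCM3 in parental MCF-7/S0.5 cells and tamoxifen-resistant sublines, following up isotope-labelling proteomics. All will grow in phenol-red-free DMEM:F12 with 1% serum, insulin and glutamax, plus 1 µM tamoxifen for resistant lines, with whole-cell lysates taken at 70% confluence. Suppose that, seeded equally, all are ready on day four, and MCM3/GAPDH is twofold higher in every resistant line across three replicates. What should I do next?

MCM3 is part of the MCM2–7 helicase that licenses replication origins. It is abundant and long-lived, and although its loading onto chromatin changes through the cell cycle, the total amount stays fairly steady in cycling cells. It falls mainly when cells leave the cycle, and a whole-cell blot measures that total pool.

For growth alone to produce a twofold difference, the parental cultures would therefore need a much larger share of resting cells, roughly half if the resistant cells were all cycling. They should then lag noticeably. Yours were seeded equally and reached the same subconfluent density on the same day, so a growth difference of that size is implausible. I would accept the blot as confirming higher MCM3 in the resistant cultures and move on to whether they need it for resistance.

Knock down MCM3 with two independent siRNAs alongside a non-targeting control, in both parental and resistant lines. Aim to bring the resistant lines down to about the parental level, and confirm this by blot at 48–72 hours. Then grow each with vehicle or 1 µM tamoxifen, measuring cell number and death over four to six days in three independent experiments.

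Express each tamoxifen result relative to the vehicle result for the same siRNA. If lowering MCM3 restores inhibition by tamoxifen in the resistant lines, and an siRNA-resistant MCM3 construct reverses that, you will have good evidence that it contributes to resistance.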